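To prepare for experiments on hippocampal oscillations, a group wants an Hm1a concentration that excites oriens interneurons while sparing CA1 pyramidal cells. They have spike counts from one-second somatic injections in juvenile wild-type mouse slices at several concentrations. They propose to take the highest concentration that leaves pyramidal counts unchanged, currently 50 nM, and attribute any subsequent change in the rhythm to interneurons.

The choice requires a measurement that would reveal pyramidal excitation. In a circuit, a spike occurs when a synaptic potential crosses threshold. Suppose its peak lies a mean distance m above threshold, with roughly Gaussian noise of standard deviation s. Spike probability is then p = Φ(m/s), where Φ is the standard normal cumulative distribution.

A drug that enlarges the potential or lowers threshold adds a small amount d to m. The curve is steepest at p = 0.5, where the change is approximately 0.4d/s. Readjusting the stimulus would cancel this shift. Long somatic steps instead measure repetitive firing and probably bypass dendritic amplification, so their counts can stay flat.

It follows that the group should leave inhibition intact, set Schaffer stimulation to give four to six spikes per ten shocks at 1 Hz, and hold that intensity through treatment. At each concentration, they should compare probability changes in both populations with time-matched vehicle.

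At 50 nM, both should rise, undermining an interneuron-only interpretation. A selective concentration may not exist, and selectivity during high-frequency activity needs its own test.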